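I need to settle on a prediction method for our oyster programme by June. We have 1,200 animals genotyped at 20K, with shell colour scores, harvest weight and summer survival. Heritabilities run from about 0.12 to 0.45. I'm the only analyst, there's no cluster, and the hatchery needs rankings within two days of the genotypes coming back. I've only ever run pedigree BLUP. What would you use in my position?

I'd use GBLUP. It is your pedigree BLUP with a genomic relationship matrix, runs in minutes on a laptop, and is hard to beat for polygenic traits, as weight and survival usually are.

1. Filter at about 90 percent call rate and 1 percent minor allele frequency, and check parentage, since null alleles are common in oysters.
2. Fit each trait in rrBLUP or sommer, with batch and site as fixed effects. Analysing survival as 0/1 is usually adequate for ranking, provided dead animals were genotyped too.
3. Compare against pedigree BLUP by five-fold cross-validation.
4. Script and rehearse everything before June, including the selection index and limits per family.

Switch to single-step GBLUP if you have many recorded but ungenotyped relatives. Try BayesB or a tuned random forest for colour only if an association scan shows a few large loci. Both can concentrate on those, but switch only for a consistent gain on the same folds.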